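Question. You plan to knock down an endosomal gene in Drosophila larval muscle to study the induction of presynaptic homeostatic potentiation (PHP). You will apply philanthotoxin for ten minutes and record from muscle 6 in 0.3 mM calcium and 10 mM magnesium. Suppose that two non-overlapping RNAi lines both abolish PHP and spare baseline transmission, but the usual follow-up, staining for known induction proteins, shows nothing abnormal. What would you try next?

Model answer. Off-target knockdown is the obvious worry, but agreement between two non-overlapping lines makes it unlikely.

More telling is that every genotype is judged under one condition. Altering a system can move the range in which it works, so a test that suits the original may underrate the altered version. Gene-finding programs show a similar pattern: training them all with the customary length of DNA around each gene lowers the accuracy of one and hardly affects another, for unknown reasons.

Here the customary condition is 0.3 mM calcium, a fifth of the assumed physiological level. Controls compensate there, but the knockdown might induce PHP and need more calcium to express it. Further staining would then be a search for an induction defect that does not exist.

A complete loss of PHP in low calcium can disappear at physiological calcium, even after a muscle-only knockdown with normal baseline transmission. Other mutants fail at both levels, so I would repeat the assay at 1.5 mM under two-electrode voltage clamp, keeping magnesium constant and including treated and untreated larvae of each genotype. If miniatures halve, full compensation doubles quantal content. If PHP returned, I would incubate with toxin at 0.3 mM, switch to 1.5 mM and record immediately. Full compensation would argue that induction was intact, and I would turn the search towards expression.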